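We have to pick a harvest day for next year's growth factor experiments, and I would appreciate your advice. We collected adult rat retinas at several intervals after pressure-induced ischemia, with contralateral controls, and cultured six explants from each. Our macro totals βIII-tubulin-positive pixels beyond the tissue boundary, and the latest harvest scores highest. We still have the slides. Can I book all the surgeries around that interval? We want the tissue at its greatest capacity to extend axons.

Hold the booking until you know which interval yields the most axons. Your macro also counts Müller cells and astrocytes that express βIII-tubulin. Their migration increases after ischemia, so the winning day could simply have the most glia.

Add GFAP and nuclear stains to the slides, conceal the group labels, and photograph all the way around size-matched explants. Draw a contour 200 µm beyond each boundary. Score a crossing only when the fiber is fine, continuous, tubulin-positive, and GFAP-negative. Where fibers travel along glia, separate them in confocal sections, since subtracting the GFAP channel would remove axons too.

Average the attached explants from each retina, subtract the contralateral mean, and use these counts and paired differences to choose the day. Track migration separately as external GFAP area divided by explant area.

To audit the macro, divide its signal into axonal, glial, and uncertain portions. If the late harvest leads in axonal area with and without the uncertain portion, and the crossings agree, go ahead. If restaining fails, count clearly traceable fibers and treat the choice as provisional.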